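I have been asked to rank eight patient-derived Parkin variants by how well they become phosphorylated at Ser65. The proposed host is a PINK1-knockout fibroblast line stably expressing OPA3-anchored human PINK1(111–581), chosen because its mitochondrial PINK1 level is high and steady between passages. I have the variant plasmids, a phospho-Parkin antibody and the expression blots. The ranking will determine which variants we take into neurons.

I should use knockout cells rescued with wild-type PINK1 and depolarize them, unless the proposed host proves able to phosphorylate normal Parkin. Anchored PINK1 can be abundant without detectably phosphorylating Parkin or ubiquitin, even after depolarization. Every variant could then look defective for reasons unrelated to Parkin.

What predicts activity better is arrival through the TOM complex, together with an intact helix starting at Ile111 that packs against the C-terminal extension. Our fragment has the right boundary, but its anchor skips that route. Reports that such fusions recruit Parkin do not reassure me, since high expression or feedback might magnify very little kinase activity.

The evidence on anchors is thin and differs among labs, so I will check ours first. With normal Parkin present, I will compare the anchored fusion, wild type, kinase-inactive D384A and HSP60-presequence PINK1(111–581) at controlled expression. Each gets vehicle or 10 µM CCCP for three hours, with OPA1 cleavage confirming depolarization. I will start ranking variants only in a host that gives clear phospho-Parkin and phospho-ubiquitin bands.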